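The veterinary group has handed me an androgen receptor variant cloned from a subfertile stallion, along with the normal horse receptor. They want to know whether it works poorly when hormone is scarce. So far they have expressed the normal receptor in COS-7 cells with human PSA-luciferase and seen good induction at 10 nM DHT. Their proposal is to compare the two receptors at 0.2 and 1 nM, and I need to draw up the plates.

My first concern is whether the normal receptor will give any signal at those doses. With human receptor in COS-7, PSA can respond strongly at 10 nM while barely moving at 1 nM. Tight binding does not guarantee a sensitive promoter. I could end up comparing two baselines and calling the variant healthy.

That pattern has not been consistent across labs, and I cannot assume it holds for horse receptor. My predictions need a pilot with our promoter, cells, serum and plasmid amount.

I'll therefore test PSA beside a tandem-element TATA construct, which is my likely choice because it should work well at 1 nM. Both get vehicle and 0.1, 0.2, 1, 2, 3, 5, 10, 30 and 100 nM. The crowded middle should catch a sharp rise, and the last two doses should show whether it levels off. I'll also compare raw vehicle counts, since a leaky reporter leaves little fold induction.

For concentration c, I'll fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), estimating n from the data. If ten times the hormone yields over ten times the signal above baseline, n = 1 is ruled out.

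Whenever PSA looks flat, I'll consult its 10 nM wells and the parallel tandem wells. Responses in both would point to the promoter.

Then I can bring in the stallion's variant. I'll divide by receptor protein and set the normal receptor in vehicle to one, so altered basal activity stays visible. I need 100 × (variant / wild type − 1) for vehicle and each dose that responds, because the sign may change along the curve.

Any important difference gets repeated on a natural promoter at an effective dose. Even then, I won't claim that genes in the horse switch on at these concentrations.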